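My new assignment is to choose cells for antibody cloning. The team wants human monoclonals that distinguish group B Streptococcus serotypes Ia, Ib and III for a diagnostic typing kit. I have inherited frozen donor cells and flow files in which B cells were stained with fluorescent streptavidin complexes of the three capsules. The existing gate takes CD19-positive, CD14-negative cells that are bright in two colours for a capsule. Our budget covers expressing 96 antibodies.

All three capsules terminate in α2,3-linked sialic acid, and I see no Siglec block in this gating scheme. Some B cells apparently grab such probes through Siglecs, so I could spend my budget on antibodies that never bound capsule. Excluding CD14 leaves those cells in. Two colours or a streptavidin decoy would not expose them either, since they really do bind polysaccharide. If I merely discard everything with multiple serotypes, I may lose specific cells too.

I will thaw another vial. After Fc block and surface staining, I will add unlabelled anti-Siglec-9 at 10 µg/mL. The timing is not established, so I will try 20 minutes on ice without washing. The probes then go on for 30 minutes at around 2.5 µg/mL, each serotype with its own colour pair. I will sort only B cells bearing exactly one assigned pair.

Support for this block is modest, so an unblocked aliquot comes first. I want to see blocking shrink the cross-reactive population and spare the single-serotype cells before I order any cloning.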